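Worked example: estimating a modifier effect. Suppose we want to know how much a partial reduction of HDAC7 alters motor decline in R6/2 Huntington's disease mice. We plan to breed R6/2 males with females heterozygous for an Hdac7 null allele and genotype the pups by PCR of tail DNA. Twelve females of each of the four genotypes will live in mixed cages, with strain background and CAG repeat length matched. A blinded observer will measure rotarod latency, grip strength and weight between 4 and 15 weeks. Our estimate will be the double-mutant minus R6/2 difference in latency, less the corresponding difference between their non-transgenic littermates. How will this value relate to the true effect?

If I imagine this estimate turning out wrong despite correct genotypes, matched repeats and blinded scoring, my first suspect is something tail PCR can't see: whether HDAC7 actually falls in the brain. The remaining allele might compensate, as can happen with Hdac1, and I would then read a zero as evidence that lowering HDAC7 does nothing. That would require nearly complete restoration of protein. Most heterozygous nulls do express less, however, and HDAC1 is a class I enzyme whose regulation tells me little about the class IIa HDAC7. I have no particular reason to expect full compensation. Partial compensation would just make the reduction smaller than half, and measuring brain transcript and protein would tell me its size.

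My second suspect is the subtraction. It removes any general motor effect of Hdac7 heterozygosity, provided that effect adds about the same number of seconds in healthy and diseased mice. If it were proportional, or if late-stage R6/2 mice all fell off almost immediately, the subtraction could create or conceal an interaction. For a spurious interaction to matter, the healthy heterozygotes would need an appreciable motor phenotype, which I don't expect and would see directly. A floor would also be visible, and the earlier ages would still be informative.

The breeding gives me little further reason for concern. The transgene comes from the father and the null allele from the mother, so the four groups arise as comparable littermates, with sex, background, repeat length and housing accounted for.

I therefore expect the value to be an approximately unbiased estimate of the disease-specific effect of losing one Hdac7 copy on rotarod latency, differing from the truth mainly through sampling error. A positive value indicates benefit and a negative one worsening. A value near zero would argue against a substantial effect of this partial reduction, without settling what stronger inhibition would do.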